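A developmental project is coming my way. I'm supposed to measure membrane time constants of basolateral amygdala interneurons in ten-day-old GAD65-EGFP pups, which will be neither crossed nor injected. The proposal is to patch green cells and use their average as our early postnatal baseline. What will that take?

In amygdala slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice, roughly a quarter of patched green cells are principal neurons. The share in pups like mine isn't established, so I can assume neither that figure nor a pure interneuron baseline. I'll start by co-staining sections from about three pups for CaMKII and GABA, checking that neighboring principal neurons stain well, and scoring about 100 green cells each for CaMKII without GABA. While recording, I'll examine firing and fill with 0.2% biocytin for morphology. A cell will join my baseline only once it is identified independently of its color.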